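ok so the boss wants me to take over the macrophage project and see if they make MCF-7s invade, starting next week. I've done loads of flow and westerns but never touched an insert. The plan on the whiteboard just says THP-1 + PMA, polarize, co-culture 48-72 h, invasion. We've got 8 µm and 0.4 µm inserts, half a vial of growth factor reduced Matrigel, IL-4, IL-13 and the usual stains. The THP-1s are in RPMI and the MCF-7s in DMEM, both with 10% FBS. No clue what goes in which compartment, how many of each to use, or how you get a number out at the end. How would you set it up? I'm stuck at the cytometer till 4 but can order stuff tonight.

I'd put macrophages in the bottom well and MCF-7s on Matrigel in the 8 µm inserts. The 0.4 µm ones block cells, so save them for pre-conditioning co-cultures.

Seed 200,000 THP-1s per well of a 24-well plate with 100 nM PMA for 24 h, wash, rest 24 h, then give IL-4 and IL-13 (20 ng/mL each) for 48 h. Wash well so cytokines don't carry over.

On assay day, dilute Matrigel to 0.3 mg/mL in cold serum-free medium, add 100 µL per insert and set for 2 h at 37°C. Remove excess liquid and add 100,000 overnight-starved MCF-7s in 200 µL serum-free RPMI, with 600 µL RPMI plus 2% FBS below. Run triplicates of medium alone, unpolarized and polarized macrophages.

After 48 h, swab the tops, fix, stain with crystal violet or DAPI and count five fields per insert. Report fold change over medium alone across three independent runs.

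MCF-7s invade poorly, so pilot with MDA-MB-231s as a positive control. If counts are tiny, try 72 h or pre-condition across the 0.4 µm inserts first.

In assays this long, cells can cross and drop off. In the pilot, collect the lower medium, trypsinize the well and count EpCAM-positive, CD45-negative MCF-7s by flow with counting beads. If they're appreciable, report them alongside whole-membrane totals.

Tonight, order PMA if you have none, more Matrigel, any missing flow reagents, and CD206 antibody to check polarization by flow. Thaw the Matrigel overnight on ice and use chilled tips.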